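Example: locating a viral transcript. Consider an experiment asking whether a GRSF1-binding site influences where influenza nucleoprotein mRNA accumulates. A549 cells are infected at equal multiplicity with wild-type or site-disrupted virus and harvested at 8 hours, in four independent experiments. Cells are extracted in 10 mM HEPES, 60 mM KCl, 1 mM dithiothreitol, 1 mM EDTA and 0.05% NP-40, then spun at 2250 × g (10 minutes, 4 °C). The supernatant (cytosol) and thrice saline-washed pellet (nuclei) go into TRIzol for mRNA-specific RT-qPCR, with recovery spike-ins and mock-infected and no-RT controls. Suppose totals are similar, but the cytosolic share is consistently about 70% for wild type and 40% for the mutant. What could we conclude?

Let's draw two tubes with the same total, one split 70:30 and the other 40:60, and ask whether extraction could create that gap.

Detergent can leak some nuclear RNA, while unlysed cells and cytoplasmic material can stay in the pellet. However, 0.05% NP-40 is mild, and both infections receive identical handling. Shared cross-contamination would shift the absolute percentages and generally shrink the difference. To manufacture it, we would need the mutant samples to lose over 40% of their otherwise cytosolic transcript to the pellet, or half the wild type's nuclear transcript to leak out selectively, in all four experiments.

Could the viruses leave cells in sufficiently different states to do that? Infection can alter nuclear permeability, but equal multiplicity, an 8-hour harvest and similar transcript totals make such a large disparity unlikely. Our spike-ins measure recovery rather than purity, so checking a nuclear RNA such as NEAT1 and a cytoplasmic one such as GAPDH mRNA would help establish the absolute shares.

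We can reasonably conclude that the intact site favours cytosolic accumulation of nucleoprotein mRNA, and that disrupting it shifts the transcript towards the nuclear fraction without much changing its abundance. Less efficient export is the likeliest explanation, although one time point doesn't measure an export rate. To attribute the effect to GRSF1 itself, we would deplete it and ask whether the wild-type share falls towards the mutant's while the mutant changes little.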